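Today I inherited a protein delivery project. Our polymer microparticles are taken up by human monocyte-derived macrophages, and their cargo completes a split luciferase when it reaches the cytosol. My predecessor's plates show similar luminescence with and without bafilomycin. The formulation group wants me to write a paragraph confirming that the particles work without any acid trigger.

What would that paragraph need? I would have to show delivery from phagosomes that stayed neutral, and all I know is that a pump inhibitor was added. Some acidification can survive bafilomycin, and our polymer might need very little. The evidence for this worry is limited and mixed, so I should test it in these macrophages.

I'll label matching particles with pHrodo and follow the internalised ones over the delivery period. At each time, I'll compute (bafilomycin − time zero)/(vehicle − time zero). That gives the fraction of the dye response remaining. Quoting a pH would take ionophore calibration in known buffers.

I also need a second route to neutrality. I'll add parallel wells containing just enough ammonium chloride to flatten the signal, keep it there throughout, and check that luciferase still works. Particles with reduced cargo will reveal our sensitivity.

Delivery under both treatments, with neutrality verified, would support the paragraph. Losing it only with the base would leave a mild acid trigger possible, along with swelling or trafficking effects. Today I can write only that strong acidification seems unnecessary.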